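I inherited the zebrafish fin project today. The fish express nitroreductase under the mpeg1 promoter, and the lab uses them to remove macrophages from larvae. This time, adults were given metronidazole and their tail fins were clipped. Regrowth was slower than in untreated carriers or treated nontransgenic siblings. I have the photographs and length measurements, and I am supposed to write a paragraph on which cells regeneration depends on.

The usual move would be to write "macrophages are required," but that trusts a description earned in larvae. In adults, mpeg1 transgenes can also label B cells. Our controls address the drug and the insertion without telling me which cells died.

I need counts from clipped adult fins without ablation, matched for age, temperature and time after injury. I'll detect the transgene's product alongside independent macrophage and B cell markers, with a nuclear stain to separate touching cells. I'll assign identities before viewing the transgene channel.

For each cell type, labeled cells over total cells gives me coverage. Labeled macrophages over all labeled cells gives me specificity. I can't borrow these fractions from another organ.

If B cells are substantially labeled, my paragraph will say that normal regrowth requires transgene-expressing cells, which here include macrophages and some B cells. That would make B cells candidates without showing that they contribute. To name macrophages alone, I would need the same defect from a line that I had confirmed leaves B cells intact.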